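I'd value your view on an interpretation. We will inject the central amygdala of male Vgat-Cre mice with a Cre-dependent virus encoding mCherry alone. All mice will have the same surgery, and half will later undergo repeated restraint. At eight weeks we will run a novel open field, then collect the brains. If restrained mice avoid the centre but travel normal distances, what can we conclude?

Surgery might seem a confound, but both groups receive it equally.

Targeting inhibitory cells weeks before an exploration test does recall a known trap. Destroying such cells can leave their targets overactive. That is probably why ablating this population can make mice epileptic within two months, with attacks apparently set off by novelty. After those lesions, only video-EEG during testing can show whether stillness coincides with a seizure.

All of this depends on losing the neurons. Your virus just makes them fluorescent, so their inhibition remains in place. Score centre time and distance from ordinary video, blind to group. The pattern you describe would support the usual conclusion that restraint increases anxiety-like behaviour.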